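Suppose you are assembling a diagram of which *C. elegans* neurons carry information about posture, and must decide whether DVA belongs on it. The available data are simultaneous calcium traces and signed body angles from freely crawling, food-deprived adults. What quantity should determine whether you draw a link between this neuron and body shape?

Ordinarily one correlates calcium with Σ|θ|, the summed absolute angles, but that misses DVA's brief association with posture. Write θ = u + r, where undulation u is the mean posture plus the centered posture's projection onto the first two wild-type principal components, and turning r is the remainder. Then Σ|u + r| can hold steady while Σ|u| rises and Σ|r| falls, as happens on average around DVA peaks when these animals crawl forward. Hence average all three around peaks, per animal, excluding pauses and reversals. Draw an undirected link if either mode changes consistently.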